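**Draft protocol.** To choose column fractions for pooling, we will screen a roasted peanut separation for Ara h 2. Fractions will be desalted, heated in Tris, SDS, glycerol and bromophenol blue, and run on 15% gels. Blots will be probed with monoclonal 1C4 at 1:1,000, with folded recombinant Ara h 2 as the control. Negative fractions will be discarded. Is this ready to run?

**Comments.** Column salt might distort the lanes, but desalting deals with that. The weaker point is that absence will be declared by one selective probe, checked against a substitute for the real material. Such a probe can overlook a variant while its control performs perfectly. Plankton counters who spot the symbiont Richelia by its orange glow can score occupied diatoms as empty when it glows red, even with orange specimens visible in other hosts.

Your recombinant offers the same false reassurance, and you could pour away your best fractions. The buffer contains no reductant. In that condition 1C4 detects recombinant Ara h 2 but can miss the roasted peanut protein altogether, for reasons still unknown. Revise the draft as follows.

1. Add 300 mM DTT to the 4× buffer, and use one volume per three of sample.
2. Heat at 95 °C for 10 minutes.
3. Include reduced starting extract as a natural control.
4. Keep every fraction until that control shows bands near 16–18 kDa, then pool those that match.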